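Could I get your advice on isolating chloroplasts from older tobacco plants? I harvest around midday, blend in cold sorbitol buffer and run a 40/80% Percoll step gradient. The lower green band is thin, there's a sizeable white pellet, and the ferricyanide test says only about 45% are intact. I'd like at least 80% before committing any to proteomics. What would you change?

Starch is your likeliest problem. That white pellet is the giveaway: by midday, older tobacco leaves hold large grains that tear through the envelope during centrifugation. Keep the plants dark for 24 hours, or up to 48 if needed, and take the youngest expanded leaves. Iodine staining of an ethanol-cleared leaf disc will tell you when they're ready. If prolonged darkness would distort your proteome, use younger plants and harvest just before the lights come on.

Next I'd suspect shear. Remove the midribs, blend in semi-frozen buffer for two or three 3-second bursts, and filter through Miracloth without squeezing. Pellet at 1,000 g for 5 minutes, resuspend with a soft paintbrush, and run the gradient in a swinging-bucket rotor at about 3,000 g for 15 minutes with the brake off.

If the homogenate browns, phenolics are contributing too. Add 5 mM fresh ascorbate, 1% PVP and 0.1% BSA for grinding, but omit PVP and BSA from the washes so they stay out of the MS.

Run darkened and midday plants side by side. A smaller white pellet and thicker lower band confirm starch, while poor intactness despite destarching points to handling. Test promptly in isotonic assay buffer and cross-check by phase contrast. If you're still below 80%, pass the lower band through a fresh 40% Percoll cushion, trading some yield for intactness.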